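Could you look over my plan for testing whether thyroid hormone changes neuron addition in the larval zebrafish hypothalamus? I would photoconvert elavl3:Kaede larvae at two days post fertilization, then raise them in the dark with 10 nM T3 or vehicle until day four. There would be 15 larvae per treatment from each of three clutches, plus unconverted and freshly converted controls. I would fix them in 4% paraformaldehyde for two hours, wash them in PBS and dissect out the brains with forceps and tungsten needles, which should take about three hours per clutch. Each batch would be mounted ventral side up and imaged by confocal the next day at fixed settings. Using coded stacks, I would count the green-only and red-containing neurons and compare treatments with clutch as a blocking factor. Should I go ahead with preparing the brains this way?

Your distinction between old and new neurons depends on green Kaede staying green until you image it. Raising the larvae in the dark protects that for two days, but fixed Kaede can still photoconvert, and you then put it under a dissecting lamp.

Three hours for thirty larvae plus controls is about five minutes per brain, in light that may be tens to a hundred times brighter than the room. Any brains waiting in the same dish could get hours of it. Only the violet and near ultraviolet part matters, so a halogen lamp is more of a risk than most white LEDs, but a brain a few hundred microns thick offers little shielding. You also wouldn't need much conversion. An older neuron has spent two days adding green protein to its red, so you must accept fairly faint red as evidence of age. Converting a few percent of the Kaede in a bright new neuron could put it in the same class. That would lower your green-only count and could hide a T3 effect, or create one if you always dissect one treatment first. Coding the stacks wouldn't correct that, and your unconverted controls would reveal it only if they had received as much light.

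I am less worried about losing the original red label. Red Kaede persists for days, and neurons don't dilute it by dividing. Two hours in paraformaldehyde should fix tissue this small while leaving usable fluorescence, and your freshly converted controls will show whether it does. The overnight wait is the same for every batch, and both treatments are represented within each clutch. Dissection also earns its place, since it removes the jaw and other tissue between the objective and the hypothalamus.

I can't tell how much your particular lamp would convert, but I am fairly confident the risk is worth removing when it costs so little. Go ahead with the fixation and dissection, but dissect and mount through an amber filter that blocks light below about 500 nm, keeping the waiting samples under foil. Take the unconverted controls through the same handling and dissect them last, so that an absence of red in them speaks for the whole batch.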